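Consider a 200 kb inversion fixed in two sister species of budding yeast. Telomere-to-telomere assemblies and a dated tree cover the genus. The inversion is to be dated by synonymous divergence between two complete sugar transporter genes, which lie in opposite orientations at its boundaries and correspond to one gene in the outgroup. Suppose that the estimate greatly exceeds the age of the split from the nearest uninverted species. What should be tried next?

The two conflicting figures come from different objects, a pair of genes and a set of species. Such figures need agree only if they record the same event. When they do not, adjusting one to match the other spoils a sound measurement and hides a step in the history.

Here the transporters record when a gene was copied, and the species record when a segment was inverted. An earlier duplication would give an excess in just this direction. Raising the assumed rate to remove it would distort every other date based on that rate.

In fruit flies, inversions break between existing tandem duplicates too often for parsimony to exclude it. The separated copies resemble products of staggered breaks, even when an outgroup has only one. Whether this happened in the yeasts needs checking. Examine the nearest uninverted species for adjacent transporters, and build a gene tree with related family members and the outgroup gene. If duplication came first, the tree should place it before the carriers' split from that species.

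Meanwhile, date the inversion between that split and the two carriers' common ancestor. Plot the duplication separately, and, without breakpoint structure supporting a simultaneous origin, use its age only as an approximate upper bound on the inversion's.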